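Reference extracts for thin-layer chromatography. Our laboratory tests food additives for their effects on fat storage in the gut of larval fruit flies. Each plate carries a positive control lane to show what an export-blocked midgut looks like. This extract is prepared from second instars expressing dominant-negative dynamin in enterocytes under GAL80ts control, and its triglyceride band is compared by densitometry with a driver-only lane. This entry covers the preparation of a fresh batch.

Inducing for a full day is customary with GAL80ts, but here it can erase the extra triglyceride. Droplets accumulate over 3 to 6 hours and dwindle by 24, possibly as uptake fails.

1. Move larvae and controls from 18°C onto food prewarmed to 29°C, so induction starts promptly.
2. Collect guts after about 6 hours, while they are still loaded.
3. Check siblings with Nile red, since the timing rests on qualitative images and may vary with food.
4. If staining is weak, try 3 hours first, because waiting longer may deplete the stores further.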